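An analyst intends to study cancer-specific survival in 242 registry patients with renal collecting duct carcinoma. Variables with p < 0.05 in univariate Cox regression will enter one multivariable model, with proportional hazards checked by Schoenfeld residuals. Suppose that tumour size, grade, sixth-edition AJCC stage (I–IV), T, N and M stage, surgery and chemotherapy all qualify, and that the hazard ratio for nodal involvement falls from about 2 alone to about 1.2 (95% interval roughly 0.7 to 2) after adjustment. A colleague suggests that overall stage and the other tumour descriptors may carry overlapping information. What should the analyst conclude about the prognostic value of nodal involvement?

Consider what the adjusted hazard ratio responds to: the difference between node-positive and node-negative patients with the same overall stage, T, M and other covariates. Sixth-edition stage is built from T, N and M. N1 makes a tumour at least stage III, and N2 makes it stage IV. Stages I and II therefore contain no node-positive patients, and much of the nodal signal is credited to stage. What remains compares, for example, node-positive stage III patients with others who reached stage III through local invasion. Your colleague's overlap is built into the definitions, and is easily large enough to matter. Schoenfeld residuals will not reveal it.

Could the crude ratio of 2 instead reflect the company that nodal disease keeps? Certainly some of it could, since involved nodes accompany advanced primaries and distant metastases. If nodes added nothing, you might see a fall to about 1.2. But you could see the same fall if they mattered considerably and stage absorbed their effect. This model cannot separate those explanations, and its interval still allows a doubling of hazard.

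I would conclude that nodal involvement is associated with worse cancer-specific survival, and that its independent contribution remains unresolved. Do not report that it has no independent prognostic value. Refit with T, N and M but without overall stage, choosing the other covariates clinically and keeping unknown nodal status separate from N0. Report that nodal estimate with its interval, and use a likelihood ratio test to assess what N adds. Overall stage can go in a separate model.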